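Steps taken to ready living cells for an assay can change the property being assayed.

Drugs that stall ribosomes are meant to preserve their contacts with other proteins. Used too strongly or for too long, they can reduce a regulator's association with ribosomes, probably because cells react by blocking translation initiation.

Dilution in saline is meant simply to make yeast countable. It kills Candida mutants that lack the protective sugar trehalose, probably through osmotic shock, so survivors are undercounted. Neither supposedly neutral step is neutral to the cell.

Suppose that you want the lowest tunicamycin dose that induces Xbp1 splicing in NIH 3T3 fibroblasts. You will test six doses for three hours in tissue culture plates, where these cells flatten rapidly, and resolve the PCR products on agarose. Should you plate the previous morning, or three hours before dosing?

The second option puts handling close to the readout, where any reaction to it would be counted as normal background.

| Case | Preparation | Error |
|---|---|---|
| Ribosomes | Harsh stalling | Association reads low |
| Yeast | Saline dilution | Survival reads low |
| Fibroblasts | Recent replating | Resting splicing may read high |

A raised background could hide low-dose effects, making your threshold too high. This is a suspicion for NIH 3T3, since lines differ.

In MC3T3-E1 cells, passaging alone causes substantial splicing that tracks spreading, peaks around six hours and disappears by 24. Unlike the other cases, changing the reagent fails: avoiding trypsin does not prevent it. Plate the previous morning, at least 24 hours ahead. Sample untreated fibroblasts at 3, 6, 9 and 24 hours, and begin dosing only when splicing matches a subconfluent culture undisturbed for 48 hours.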